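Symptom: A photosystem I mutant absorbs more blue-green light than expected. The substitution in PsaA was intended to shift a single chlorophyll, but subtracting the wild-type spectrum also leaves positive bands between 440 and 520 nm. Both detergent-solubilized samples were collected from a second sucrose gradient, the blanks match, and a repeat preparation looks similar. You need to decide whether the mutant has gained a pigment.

Possible cause: The mutant sample retains more loose carotenoid. Such carryover can recur in every preparation, so replication cannot exclude it.

Action: Dilute both samples twofold without sucrose and run parallel 10–30% sucrose gradients in 0.05% dodecyl maltoside. Remeasure matching bands. Normalize all baseline-corrected spectra to equal 550–750 nm area, then compare mutant minus wild type at both stages.

Interpretation: If the positive bands disappear and the red difference stays, they were carryover. If they only shrink, repeat the gradient. If they persist unchanged, confirm the gain by pigment analysis of the repurified complexes.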